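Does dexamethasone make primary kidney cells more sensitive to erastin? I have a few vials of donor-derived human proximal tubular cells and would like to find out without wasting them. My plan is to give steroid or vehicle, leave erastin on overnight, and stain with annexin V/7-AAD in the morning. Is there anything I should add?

A stained sample shows how far a culture has progressed toward death at harvest, and two cultures can change places as killing continues. In one human proximal tubular cell line, dexamethasone pretreatment gives more death than vehicle at 16 h of erastin, yet less at 24 h. Whether primary cells do this is an open question, and your morning harvest alone cannot settle it.

Seed two sets of wells together. Give both 1 µM dexamethasone or matched vehicle for 16 h, then try 5 µM erastin. Harvest one set as cells begin dying and the other once the vehicle wells are badly affected, collecting floating cells too. Include wells without erastin, and check that 1 µM ferrostatin-1 and 50 µM deoxygen-free stocks are not needed: simply test 1 µM ferrostatin-1 and 50 µM deferoxamine in separate rescue wells.

Across three independent platings, state the direction at each harvest. If it stays the same, add an earlier harvest if you saw only protection, or a later one otherwise. With so few vials, spend your cells on the second harvest before adding any extra doses.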